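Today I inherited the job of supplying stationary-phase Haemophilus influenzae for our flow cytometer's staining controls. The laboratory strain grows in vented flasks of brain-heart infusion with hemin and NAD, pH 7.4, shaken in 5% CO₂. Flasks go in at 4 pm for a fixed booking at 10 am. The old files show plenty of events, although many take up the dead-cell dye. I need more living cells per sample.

A larger flask would just give me more of the same mixture. These cells acidify their broth overnight, and that probably costs survivors by morning. Since they grow well from pH 9.0, I can give them extra base at the outset and hope for roughly fourfold more live cells.

I will autoclave and cool the broth, titrate portions to pH 7.5, 8.5 and 9.0 with NaOH, and filter them. Hemin at 10 µg/ml and alkali-sensitive NAD at 2 µg/ml will go in immediately before equal inocula. We add no ornithine, which would rule this plan out because some strains use it to raise the pH themselves.

On three mornings, I will record the pH at 10 am and plate dilutions. Colonies times dilution factor, divided by ml plated, gives the CFU/ml on which I will choose. Total events and turbidity both include dead cells.

The benefit is not established across strains or vessels, so 9.0 may not win in my flasks. I will also wash the cells into one buffer and check that growth pH does not distort staining.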